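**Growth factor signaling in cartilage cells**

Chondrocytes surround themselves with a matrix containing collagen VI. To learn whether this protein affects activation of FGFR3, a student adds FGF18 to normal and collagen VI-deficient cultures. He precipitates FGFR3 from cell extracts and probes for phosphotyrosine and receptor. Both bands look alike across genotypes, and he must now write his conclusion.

Matching bands establish only that net phosphorylation is similar. Matrix loss can change how much receptor faces the medium, masking an opposite change in activation.

Before concluding, tag unstimulated companion cultures with membrane-impermeable biotin, quench, and isolate the tagged proteins from lysates with streptavidin. Quantify surface FGFR3 against a stable surface protein (S). Express S, total receptor (T) and vehicle-subtracted phospho/total (R) relative to normal cells. For each replicate, R × T/S estimates activation per surface receptor. Report it with R and S, treating it as an index that leaves the mechanism open.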